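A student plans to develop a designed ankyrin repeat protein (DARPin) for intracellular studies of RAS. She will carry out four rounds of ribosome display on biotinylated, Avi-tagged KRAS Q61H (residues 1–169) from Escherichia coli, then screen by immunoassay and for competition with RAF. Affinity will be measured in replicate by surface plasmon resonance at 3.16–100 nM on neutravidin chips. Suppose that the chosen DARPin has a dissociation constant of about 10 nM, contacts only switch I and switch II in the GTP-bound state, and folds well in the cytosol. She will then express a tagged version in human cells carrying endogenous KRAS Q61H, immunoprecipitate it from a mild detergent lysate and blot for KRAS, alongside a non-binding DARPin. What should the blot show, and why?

The blot should show a KRAS band at about 21 kDa in the selected DARPin's immunoprecipitate, and little or none with the non-binding control.

Q61H impairs GTP hydrolysis, so much of the cellular mutant is in the state that the DARPin recognizes. Selection on truncated bacterial protein would matter if the epitope were altered or hidden in human cells. However, switches I and II lie within the G domain, which folds the same way in both hosts. Farnesylation and other processing occur at the distant C-terminal tail, leaving the switches accessible. Mild detergent releases KRAS from membranes without unfolding it, and a well-folded 10 nM binder should retain it through ordinary washes.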